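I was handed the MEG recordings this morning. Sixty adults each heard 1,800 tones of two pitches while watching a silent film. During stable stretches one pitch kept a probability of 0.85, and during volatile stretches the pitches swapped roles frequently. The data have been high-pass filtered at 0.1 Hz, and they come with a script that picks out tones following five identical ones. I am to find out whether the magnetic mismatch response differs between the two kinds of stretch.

My first move is to lower the required history from five identical tones to two. In both phases, any pitch change after at least two identical tones will be a deviant. The third tone of each run will be my standard, which gives it the same minimum history and keeps the counts comparable.

Why not just run the script? It would leave about 50–60 trials per tone type and phase before rejection. That would draw a handsome mismatch field, but I need a difference between two mismatch fields, which is smaller and has about twice the error. Each person's standard error is σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), with σ the single-trial noise and n the four cell counts. Our gentle filter leaves drift that inflates σ, so I could easily miss a real effect.

How much do I gain? For N independent tones with probabilities p and q, a minimum run of k gives about N(pᵏq + qᵏp) deviants. That means roughly 230 instead of 120, and almost 30% less error. I will count each cell in the actual stimulus logs, and again after rejection.

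Before looking at results, I will record two tones as primary and five as a sensitivity analysis. I will also fix a window covering latencies around and just before 200 ms. In EEG I would include central electrodes, but here I need sensors that pick up auditory cortex.

Then I will compare effect sizes and confidence intervals. A similar but less precise estimate under five would suggest low power. I will also match preceding run lengths across phases, in case local repetition explains the difference.

Stronger filtering might help too, but it can distort the response, so I prefer keeping more trials. Support for two comes from one EEG paradigm in young men and does not show it to be optimal, which makes my own comparison worth doing.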